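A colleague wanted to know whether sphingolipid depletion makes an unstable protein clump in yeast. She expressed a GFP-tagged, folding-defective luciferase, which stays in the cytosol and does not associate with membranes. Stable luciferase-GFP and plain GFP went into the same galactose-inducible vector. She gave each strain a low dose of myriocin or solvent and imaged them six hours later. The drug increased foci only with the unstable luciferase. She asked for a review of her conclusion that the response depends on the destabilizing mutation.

Comparing a test protein with soluble GFP is standard, and it falls short when that protein is bound for the plasma membrane. With sphingolipid synthesis disrupted, even harmless GFP carrying a membrane anchor collects in puncta and can impair growth, while soluble GFP stays diffuse. A claim about α-synuclein would therefore need an inert control sent to the same membrane.

Her luciferase, however, stays in the cytosol and does not associate with membranes. It places no special load on membrane delivery, and both controls already share its compartment. Anchored GFP would add nothing to her question, so her design is appropriate.

She should finish the analysis as usual. For each construct, she should count the fraction of cells with foci in independent cultures, subtract the solvent value from the myriocin value, and compare those increases. She should also confirm that expression is comparable and that plain GFP cells grow well at her dose. If those routine checks hold, she can report that myriocin promotes foci of the unstable luciferase and spares the stable form.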